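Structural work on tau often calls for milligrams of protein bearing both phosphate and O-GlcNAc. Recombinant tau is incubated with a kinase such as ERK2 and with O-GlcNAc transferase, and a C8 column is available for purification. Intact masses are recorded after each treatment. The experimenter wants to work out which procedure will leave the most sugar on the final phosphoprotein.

Optimizing the transferase reaction alone would wrongly put the kinase first. Heavy phosphorylation raises sugar incorporation by a little under half, but final occupancy also depends on which molecules you keep.

Incomplete glycosylation produces a mixture. If column fraction i contains an amount w(i) of tau, its mean sugar count is g(i) = mass gained through glycosylation/203 Da. A pool then has the mean G = Σw(i)g(i)/Σw(i).

For unphosphorylated tau, the sugar shifts retention slightly, so g varies across the peak and selecting fractions raises G. For phosphorylated tau, g is effectively constant, probably because the many phosphoforms obscure that shift. Every pool then has the crude value.

ERK2, meanwhile, adds about as much phosphate with the sugar as without it, so postponing it costs little.

The procedure follows. Glycosylate, fractionate narrowly on C8, and keep fractions with high g. Desalt the remainder and repeat both steps, then phosphorylate the combined enriched pools. The net advantage is not well quantified, so check G against a small batch prepared in reverse.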